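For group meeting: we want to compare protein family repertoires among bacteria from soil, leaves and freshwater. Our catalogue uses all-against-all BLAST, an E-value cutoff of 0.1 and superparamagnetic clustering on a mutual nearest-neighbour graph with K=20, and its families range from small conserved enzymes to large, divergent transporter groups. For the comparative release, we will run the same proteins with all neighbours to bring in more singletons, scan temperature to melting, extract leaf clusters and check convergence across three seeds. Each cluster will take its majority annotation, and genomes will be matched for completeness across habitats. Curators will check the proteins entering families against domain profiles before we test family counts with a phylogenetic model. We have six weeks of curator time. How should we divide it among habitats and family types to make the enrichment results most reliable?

We are treating the new release as the old catalogue plus some singletons, but removing the neighbour limit changes the graph for existing members too. At K=20, no protein has more than twenty links, and each must be mutual. With all neighbours and an E-value cutoff of 0.1, a transporter may gain hundreds, many through weak matches or shared domains, while a small enzyme family gains few. Families will then melt at different temperatures than before, so the leaf clusters could merge distinct groups, split sound ones or shed members.

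Curators who inspect only incoming proteins would miss much of this. Every newcomer could match its domain profile while an established family quietly loses half its members, and majority annotation would give the pieces plausible names. Because soil bacteria often have larger genomes with more transporters, such changes could pass for habitat enrichment. We are fairly sure some boundaries will move, though we cannot predict the extent or direction.

Agreement across three seeds would show only that the new graph clusters reproducibly. Incomplete genomes and shared ancestry worry us less, since the matching and phylogenetic model address them. Dividing the effort equally by habitat would achieve little, because families span habitats and their errors follow size and divergence.

We will first map every K=20 family onto the new clusters, which is cheap because the proteins are identical, and widen curation to cover losses, splits and mergers, with habitat labels hidden. Week one goes to a random sample across family types, using domain profiles to judge which version is better. Provisionally, three weeks then go to the most rearranged large, divergent families, one to small conserved enzymes and one to recruited singletons, with time shifted toward wherever that sample finds errors. We will test enrichment on both catalogues and report disagreements as dependent on clustering unless curation has resolved the family.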